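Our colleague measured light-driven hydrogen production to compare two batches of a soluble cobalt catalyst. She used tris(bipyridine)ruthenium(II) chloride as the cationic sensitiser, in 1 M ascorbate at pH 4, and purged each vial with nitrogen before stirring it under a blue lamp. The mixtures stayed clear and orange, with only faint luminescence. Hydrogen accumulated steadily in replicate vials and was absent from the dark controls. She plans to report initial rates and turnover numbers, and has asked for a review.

A hasty review would wrongly reject these rates on the grounds that a clear, faintly emitting cationic dye in molar ascorbate must have failed to assemble. That problem arises with flexible dyes that need aggregation to restrict their motion. Ascorbate can dissolve those dyes, and they need an anion such as iodide to bring them together. Her sensitiser, however, is a ruthenium complex with a long-lived excited state as an individual dissolved ion. A clear solution is its normal working condition, and the faint luminescence is expected because ascorbate quenches it by electron transfer. She has no reason to add an aggregating salt and can proceed with the usual analysis.

1. Calibrate the gas chromatograph with known amounts of hydrogen spanning the sample range.

2. Convert each reading to moles in the headspace, using the hydrogen fraction and the gas volume, pressure and temperature. Correct for gas removed in earlier samples.

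3. Plot hydrogen against illumination time and fit the early linear region for each vial. Report any induction period separately.

4. Divide moles of hydrogen by moles of cobalt catalyst to obtain the turnover number at a stated time. Divide the initial rate by moles of catalyst to obtain the turnover frequency.

5. Keep the dark controls, and add illuminated vials lacking catalyst, sensitiser or donor if these have not been run. Account for any background from the sensitiser alone.

6. Confirm that both batches had the same concentration, pH, liquid volume, temperature and light exposure. Check that the rate responds to catalyst loading, since a rate limited by light could hide a difference between batches.

7. Report the mean and spread of the replicates for each batch, along with the conditions.

Her preparation suits this sensitiser, and the comparison can be reported as planned once these ordinary checks are complete.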